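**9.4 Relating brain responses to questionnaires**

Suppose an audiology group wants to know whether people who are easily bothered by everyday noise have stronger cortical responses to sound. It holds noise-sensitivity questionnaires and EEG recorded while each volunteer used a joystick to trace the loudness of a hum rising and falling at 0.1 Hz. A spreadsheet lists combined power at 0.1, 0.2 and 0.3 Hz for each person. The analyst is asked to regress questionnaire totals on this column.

The predictor must be rebuilt first. Continuous tracing can add harmonics with little change in the fundamental, so any association could reflect joystick use. Remove repeating transients from the recordings, then calculate log power at 0.1 Hz minus its two neighbors' mean. Harmonics count only when confirmed and measured in runs without rating.

Run the regression only if scores exceed zero across volunteers and phase coherence exceeds chance. Slow sound may leave no reliable fundamental, which is then the finding. Even a reliable score is provisional without the control, and is unvalidated as a measure of hearing sensitivity.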